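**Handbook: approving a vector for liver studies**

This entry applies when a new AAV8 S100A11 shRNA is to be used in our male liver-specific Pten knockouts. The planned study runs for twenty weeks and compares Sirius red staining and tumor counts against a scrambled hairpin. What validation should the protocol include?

Customary validation by qPCR or brief culture overlooks the partial depletion of S100A10 protein that a month of this treatment causes.

1. Blot both proteins in seven or eight livers per arm at one month and twenty weeks, because S100A10 mRNA stays normal.
2. Flag any drop. S100A10 silencing reduces diet-induced scarring and raises tumor counts, so either readout may be skewed.
3. If it persists, test S100A10 knockdown alone here, since its steatosis effects conflict between labs.
4. Assign outcomes to S100A11 only once S100A10 is shown to be intact or restored.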